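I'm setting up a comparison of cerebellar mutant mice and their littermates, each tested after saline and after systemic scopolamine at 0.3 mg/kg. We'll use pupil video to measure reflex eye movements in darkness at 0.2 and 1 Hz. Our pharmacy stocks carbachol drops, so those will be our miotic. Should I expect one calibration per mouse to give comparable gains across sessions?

I wouldn't, because the agent that standardises your measurement depends on a pathway that you're inhibiting on some days. A standardising step only equalises conditions if it works equally well in all of them, and receptor blockade takes that away.

Carbachol, like the more usual pilocarpine, constricts the pupil through muscarinic receptors. Scopolamine blocks these. Pilocarpine alone is reportedly inadequate, and although carbachol is untested here, I'd suspect the same. Pupils would be larger on drug days, costing you frames and making a saline-day calibration wrong. You could mistake that error for a drug effect, and its direction depends on your tracker.

I'd use pilocarpine together with brimonidine 0.2%/timolol 0.5%, so that you also suppress the sympathetic input that opens the pupil. This has supported recordings at your scopolamine dose, though exact amounts need a trial run. Begin with 1–2 μL of the mixture when you inject, and add as much 1–2% pilocarpine after five minutes. Treat both genotypes this way on both days. Even identical drops may leave unequal pupils, so measure diameter in each session and adjust the calibration accordingly.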